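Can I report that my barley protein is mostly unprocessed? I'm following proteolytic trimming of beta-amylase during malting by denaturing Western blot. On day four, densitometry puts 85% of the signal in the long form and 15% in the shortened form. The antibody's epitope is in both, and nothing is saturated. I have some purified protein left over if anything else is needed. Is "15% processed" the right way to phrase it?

Best answer: Writing "15% processed" would mistake a share of signal for a share of molecules. Antibodies can favor one form heavily even when both contain the epitope. This isn't widely characterized, so check yours.

Digest your purified protein to produce the same shortened form, then blot and Coomassie-stain matching loads in the linear range. Stain intensity divided by sequence mass approximates relative moles. Work out blot signal per mole for each form, confirm it in denatured malt extract, and divide your readings by those values before taking percentages. Until then, only compare each band with itself across days.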